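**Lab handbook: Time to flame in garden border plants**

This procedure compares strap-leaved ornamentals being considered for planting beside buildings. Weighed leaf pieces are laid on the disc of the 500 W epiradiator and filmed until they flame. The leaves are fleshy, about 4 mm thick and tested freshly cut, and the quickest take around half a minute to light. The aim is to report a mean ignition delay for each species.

1. Keep testing these leaves directly on the disc. Raising samples on mesh is needed when fine fuels, such as thin grass blades, ignite on contact and leave no delay to compare. These thick, moist pieces take far longer to light than to place.
2. Use the same mass, piece size and position on a fully warmed disc, so that every sample receives comparable heating.
3. Count frames from placement to first flame and divide by the frame rate to obtain seconds.
4. Average by species, using separate plants as replicates, because individuals vary.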